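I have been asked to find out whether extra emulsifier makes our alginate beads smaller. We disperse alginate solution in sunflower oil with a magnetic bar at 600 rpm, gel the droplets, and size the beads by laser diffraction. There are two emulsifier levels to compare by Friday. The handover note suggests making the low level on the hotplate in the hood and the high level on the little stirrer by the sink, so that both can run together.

What sets the bead size here? The bar breaks up the droplets, so I care about the agitation actually delivered, and 600 on a dial doesn't measure that. Two models at one setting can give mean diameters about a third apart. If I follow the note, I will credit any such gap to the emulsifier.

Could replicates warn me? No, because all the batches from one plate share its bias. I could argue that size goes roughly as 1/rpm and neither dial can be that wrong, but this ignores magnetic coupling and plate design.

So my first choice is one stirrer, with the same beaker and bar throughout. If Friday forces me to use both, I'll make three independent batches of each level on each plate. With one value per batch, I'll fit log(mean diameter) = emulsifier + stirrer + interaction. I want to see the effect within each stirrer, and I'll report two estimates if its magnitude differs.

The evidence on stirrer bias is thin, so I can't borrow a correction. These batches will show how our own pair behaves in oil.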